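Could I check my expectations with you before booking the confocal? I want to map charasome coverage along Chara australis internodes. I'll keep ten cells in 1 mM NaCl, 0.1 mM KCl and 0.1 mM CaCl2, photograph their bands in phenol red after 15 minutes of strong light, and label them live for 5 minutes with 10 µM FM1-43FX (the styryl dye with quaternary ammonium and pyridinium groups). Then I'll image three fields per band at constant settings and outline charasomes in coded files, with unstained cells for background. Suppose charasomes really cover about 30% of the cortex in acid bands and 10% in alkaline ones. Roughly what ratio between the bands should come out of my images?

You should get about 3:1, acid to alkaline, with some scatter from cell to cell.

The thing I'd ask myself is whether the dye could stain the two kinds of band differently, since the surface pH can differ by three units or so. For that to distort your ratio, either the dye would have to change with pH, or charasomes in one band would have to become too faint to outline. The first doesn't fit the chemistry. The quaternary ammonium and pyridinium groups stay charged regardless of pH, and the dye lights up by slipping into the outer membrane leaflet, which needs no help from the proton pump. The FX version does carry an amine for fixation, but that sits apart from the chromophore and should have only a modest effect on binding.

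As for faintness, charasomes stand out because they pack many folds of membrane into a small patch, so they are brighter than the smooth membrane beside them in either band. You are measuring outlined area, and a somewhat dimmer charasome still covers essentially the same area. Five minutes of labelling also favours the surface membrane over internalised dye.

So I'd expect values near 30% and 10%. Optical blur may enlarge the outlines a little, but it does so in both bands. Average the three fields per band, calculate a ratio for each cell, and treat the ten cells as your replicates. Go ahead and book the confocal.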